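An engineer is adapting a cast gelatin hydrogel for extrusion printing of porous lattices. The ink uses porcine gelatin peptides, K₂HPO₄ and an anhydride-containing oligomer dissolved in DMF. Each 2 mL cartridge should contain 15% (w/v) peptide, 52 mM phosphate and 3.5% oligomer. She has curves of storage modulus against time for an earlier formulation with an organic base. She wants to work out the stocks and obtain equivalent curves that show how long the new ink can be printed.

A modulus curve rises as anhydride groups react with peptide amines and join the chains together. It represents the intended formulation only if those chains are evenly distributed when the reaction starts.

Incoming phosphate stock briefly creates very salty pockets, where a white precipitate appears, probably through salting out. Mixing reverses this. If all three liquids are loaded together, however, links form around undissolved material and the network is weaker. Adding phosphate last should cause the same overlap. Cutting the dose whenever clouding appears is no remedy either, because the base keeps amines unprotonated and able to react. The precipitate must therefore form and vanish before the oligomer arrives.

1. **Derive the premix.** An equal volume of oligomer will halve its concentrations, so you need 1 mL containing 30% peptide and 104 mM phosphate. The oligomer stock must be 7%.
2. **Derive the stocks.** At four parts peptide to one part phosphate, these are 30% × 5/4 = 37.5% and 104 mM × 5 = 0.52 M.
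3. **Combine the aqueous parts.** Add 200 µL of K₂HPO₄ stock to 800 µL of peptide stock. Do not use K₃PO₄, which weakens the gel.
4. **Mix until fully clear.** Mix thoroughly for no less than 30 s. Everything afterwards depends on this, so do not proceed if your gelatin stays cloudy.
5. **Start the reaction.** Add 1 mL of oligomer, taking this as time zero. Vortex for 5 s and load the rheometer or cartridge promptly.
6. **Find the printing window.** Record a time sweep at printing temperature and extrude test lines. Phosphate at 174 mM in the premix roughly triples gelation time relative to the organic base, and 104 mM allows longer still.
7. **Check the product.** Support for this mixing order comes from a narrow range of conditions, so compare washed samples with organic-base controls for swollen modulus, water content and salt-corrected dry mass.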